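A quick reader of HIV integrase experiments would conclude that, since mutants unable to bind RNA mature badly, RNA binding must be required. Yet the altered residues also hold the host protein INI1. Both contacts disappear together, and routine tests of folding and catalysis do not reveal the overlap.

Collateral damage also troubles riboswitches, RNA elements that control bacterial genes. Base pairs in a transcription-stopping hairpin are flipped to eliminate a competing structure. Although pairing is preserved, the hairpin itself can stop working, and nobody knows why. The cases share a pattern: a function presumed intact is lost along with the target.

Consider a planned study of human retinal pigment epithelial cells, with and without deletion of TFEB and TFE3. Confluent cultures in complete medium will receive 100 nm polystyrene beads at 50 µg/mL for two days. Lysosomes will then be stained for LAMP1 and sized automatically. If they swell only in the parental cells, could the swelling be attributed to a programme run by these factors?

The inference presumes that the deletion spares everything before the response. Regulators maintain equipment used in many processes, so that presumption can fail. Bead entry here corresponds to INI1 binding or the working hairpin. If it declines, the error follows the integrase case, and the intended function receives too much credit.

TFEB/TFE3 double-knockout fibroblasts can look protected when they may simply be underloaded. Even with ample nutrients, they can collect less dextran and no detectable extra cholesterol from liposomes, probably owing to diminished pinocytosis. The evidence is mixed across laboratories, and its extension to epithelial cells needs testing.

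A riboswitch can be given fewer flips, but a complete deletion offers no such adjustment, so vary the exposure. First measure internalized fluorescent beads across doses and times, confirming their arrival in lysosomes by imaging. Select a concentration for each line that gives the same load, check toxicity, and remeasure load in the main experiment. Claim a role after uptake only if swelling still differs.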